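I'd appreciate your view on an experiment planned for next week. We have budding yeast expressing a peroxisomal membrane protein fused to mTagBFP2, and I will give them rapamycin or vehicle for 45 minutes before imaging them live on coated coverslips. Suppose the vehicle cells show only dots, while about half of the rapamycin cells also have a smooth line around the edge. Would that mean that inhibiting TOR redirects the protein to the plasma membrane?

Put GFP in place of mTagBFP2 and see whether rapamycin sends that version to the edge too. Use the same promoter, linker, tagged terminus and copy number. Your supposed result alone wouldn't show redirection, because many mTagBFP2 organelle fusions in live budding yeast can display a plasma membrane ring in one experiment and none in the next. It could land in your rapamycin sample without the drug doing anything. The blue protein is probably to blame, but background in that channel hasn't been excluded.

Run four samples together, blue and green, each with drug and vehicle, on several separate days. Tally the proportion of ringed cells day by day, and don't let one normal-looking day reassure you. During a session in which the line is visible, also photograph the untagged parent in blue, matching the rapamycin, medium, coverslips and acquisition settings.

The same line in the parent means you should treat it as background. A line confined to the blue fusion should be reported as a probable tag artifact. Conclude that the protein is redirected only if rapamycin reproducibly increases surface GFP over vehicle.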